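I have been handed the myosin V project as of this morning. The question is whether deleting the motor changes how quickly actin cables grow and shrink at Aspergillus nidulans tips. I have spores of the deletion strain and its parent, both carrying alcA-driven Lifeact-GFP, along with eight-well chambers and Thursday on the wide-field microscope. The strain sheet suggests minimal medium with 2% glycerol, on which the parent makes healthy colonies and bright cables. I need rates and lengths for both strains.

The decision that matters most is the medium, because it sets the Lifeact dose. Glycerol only derepresses alcA, which sounds mild, but it already yields enough Lifeact to stabilize actin. I would be timing cables that grow about six times too slowly and reach three times their proper length. The healthy colonies cannot reassure me, since colony size stays normal when this happens.

I will use 2% threonine plus 0.01% glucose instead. The inducer combined with that trace of repressor gives less expression than glycerol, and the cables should still be visible.

First I will make a glucose stock so that I can add the small amount accurately. At 0.1% I would barely see anything, and with none I would get swollen, branching tips full of actin mesh. As these strains are new to me, I will try a few concentrations around 0.01% in the eight-well chambers and take the dimmest that I can track. The hyphae consume glucose, so spore number, volume and growth time must stay fixed.

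On Wednesday I will set both strains growing overnight at 28°C. On Thursday I will film them in the same medium, taking a frame every 100–200 ms for 30–60 s. For each cable that stays in focus, I will divide length change by elapsed time, keep growth and shrinkage apart, and note the length just before disassembly.

The parent should have normal tips, cables of 2–5 µm and rates around 0.4–0.6 µm/s. If I see meshes or speeds near 0.1 µm/s, I will nudge the glucose up.

The evidence for this recipe is thin and some stabilization may remain, so I want a separate alcA GFP-tropomyosin strain as a check. That one belongs in 2% glycerol, as it shows no clear cables in the mixture. Putting both markers in one cell would prove nothing, because both would label the same stabilized cables.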